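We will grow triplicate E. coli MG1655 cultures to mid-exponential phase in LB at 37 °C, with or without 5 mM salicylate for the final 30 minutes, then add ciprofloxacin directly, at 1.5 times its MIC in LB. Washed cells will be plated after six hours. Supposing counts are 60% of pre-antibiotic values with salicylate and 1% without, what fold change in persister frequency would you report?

Dividing 60% by 1% gives us 60, but that measures persisters only if both cultures face a dose that kills their ordinary cells. So what else does salicylate do? It relieves MarR repression, increasing AcrAB-TolC efflux and reducing OmpF entry. Thirty minutes is enough to induce this, and because we add ciprofloxacin directly, salicylate stays for all six hours.

How big a shift would matter? We have only a 1.5-fold margin over the MIC, and 5 mM salicylate typically raises fluoroquinolone MICs roughly two- to fourfold. Our treated cells would then see roughly 0.4 to 0.75 times their own MIC. Recovering 60% could reflect ordinary cells filamenting, dividing and dying, and washing before plating cannot undo that unequal exposure. Even our 1% control may still be declining at so low a dose.

We would therefore report 60-fold higher survival under these conditions, most likely from reversible, induced resistance, and no fold change in persister frequency. To get that number, we measure the MIC with and without salicylate, treat each culture at ten or more times its own MIC, and compare the slow phases of biphasic killing curves.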